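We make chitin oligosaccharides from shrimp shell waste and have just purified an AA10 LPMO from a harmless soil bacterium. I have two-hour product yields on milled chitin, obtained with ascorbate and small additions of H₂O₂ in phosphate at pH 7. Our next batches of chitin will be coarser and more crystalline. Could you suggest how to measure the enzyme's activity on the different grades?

Include a buffer comparison for every grade. Phosphate can slow copper reduction in some LPMOs about tenfold and make them inactivate sooner. An AA10 may be barely affected, but the evidence is too sparse for a family rule.

Each reduction normally pays for many cleavages, which hides slow reduction. On poorly accessible chitin, peroxide has more opportunity to reoxidize the copper, so re-reduction could become limiting. You might then blame the chitin alone for a loss partly caused by the buffer. This is an inference for phosphate, which you can check as follows.

1. Match phosphate, MOPS and Bis-Tris for pH and temperature.
2. Follow peroxide consumption to completion or a plateau, beginning with 100 µM ascorbate and 50–100 µM H₂O₂. Dilute the enzyme enough to resolve initial slopes.
3. Add fresh enzyme if consumption stops early. Resumption indicates inactivation.
4. Change ascorbate (25–800 µM) and chitin loading independently. Buffers that diverge as either decreases suggest limiting reduction.

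Tabulate initial rate and total turnover by grade and buffer. If the buffers agree throughout, keep phosphate.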